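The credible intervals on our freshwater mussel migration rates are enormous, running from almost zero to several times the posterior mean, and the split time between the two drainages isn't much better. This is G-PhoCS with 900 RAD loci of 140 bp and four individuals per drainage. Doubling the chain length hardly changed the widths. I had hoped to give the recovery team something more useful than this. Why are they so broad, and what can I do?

Your data most likely contain too little information to separate migration from split time. You have only 126 kb, and a 140 bp locus usually carries just a few variable sites, so each genealogy is barely resolved. An old split with gene flow then resembles a recent split without it. Unchanged widths after doubling the chain fit that explanation. Migration may also really be near zero, in which case an interval reaching several times the mean is normal.

I would proceed in this order:

1. Check what limits you. Confirm that three or four independent runs agree, with effective sample sizes above 200, then overlay priors and posteriors and plot migration against tau. A posterior resembling the prior means little information, while a ridge shows the tradeoff.
2. Recover more loci from your existing reads. G-PhoCS accepts missing samples, so relax any requirement that every individual be present. Aim for several thousand loci, and keep invariant loci and rare variants, since removing them biases the estimates.
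3. Simplify the model. Keep only plausible bands, add an outgroup if available, and compare with a run without migration. Tighten priors only where you have independent evidence, such as a dated river capture.
4. If you can sequence more, buy more or longer loci. Around 5,000 to 10,000 loci of 500 to 1,000 bp would help G-PhoCS far more than extra individuals.
5. If the concern is present connectivity, genotype 20 to 30 mussels per drainage instead, using nonlethal swabs. That supports assignment tests and BayesAss for recent migrants, plus fastsimcoal2 for history.

The last option is probably the best investment for the recovery team, because G-PhoCS averages migration over thousands of generations and cannot say whether the drainages are connected today. Meanwhile, give them FST, diversity within each drainage and the upper credible limit in migrants per generation, calculated for each MCMC sample. If that limit stays well below one across reasonable priors, even your broad interval supports historically limited exchange.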